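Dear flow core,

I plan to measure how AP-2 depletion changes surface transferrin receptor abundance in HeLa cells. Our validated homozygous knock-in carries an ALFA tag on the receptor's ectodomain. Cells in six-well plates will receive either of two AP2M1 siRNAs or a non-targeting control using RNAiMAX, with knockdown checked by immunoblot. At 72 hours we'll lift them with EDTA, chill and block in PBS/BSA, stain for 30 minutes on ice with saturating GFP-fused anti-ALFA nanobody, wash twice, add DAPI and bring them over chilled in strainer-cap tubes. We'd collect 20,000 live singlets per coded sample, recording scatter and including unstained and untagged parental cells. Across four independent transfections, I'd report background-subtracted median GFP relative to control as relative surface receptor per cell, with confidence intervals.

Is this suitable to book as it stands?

Transferrin receptor cycles between the surface and endosomes within minutes, so the question is whether its distribution survives harvesting. The most exposed interval is the EDTA lift, when cells round up while trafficking continues. Some redistribution is possible, but the lift is brief and shared by all samples, and AP-2 remains depleted throughout it. The receptor internalises constitutively, so losing serum transferrin should change little, while any expression response to iron chelation would take hours. EDTA also leaves the tagged ectodomain intact.

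Once the cells are chilled, both uptake and recycling largely stop. The nanobody therefore meets an essentially fixed surface pool, and control cells cannot accumulate extra label by internalising it. Because the reagent is monovalent, it should not cluster receptors, and its very tight binding to ALFA makes losses during washing and chilled transport small. GFP stays in the external buffer, away from acidic endosomes that would dim it. Damaged cells could admit nanobody to internal receptors, but DAPI gating removes them.

Over the preceding 72 hours, AP-2 depletion could alter iron uptake, total receptor expression or cell size. Those changes would complicate a claim about endocytic rate or receptor density, but the stated quantity is surface receptor per cell, to which they legitimately contribute. Scatter will flag large size shifts. Saturating stain keeps the signal proportional as receptor numbers rise, and homozygous tagging leaves no untagged allele to go uncounted. Unstained and parental cells cover autofluorescence and nonspecific binding, while two siRNAs and the immunoblot address off-target effects and failed depletion. Any substantial untransfected population should be visible in the histograms.

The experiment is suitable to book as it stands. There remains a small risk of redistribution during lifting, but it is unlikely to rival the effect of losing AP-2. Confidence is fairly high that background-subtracted median GFP will represent relative surface receptor per cell, so go ahead as planned.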